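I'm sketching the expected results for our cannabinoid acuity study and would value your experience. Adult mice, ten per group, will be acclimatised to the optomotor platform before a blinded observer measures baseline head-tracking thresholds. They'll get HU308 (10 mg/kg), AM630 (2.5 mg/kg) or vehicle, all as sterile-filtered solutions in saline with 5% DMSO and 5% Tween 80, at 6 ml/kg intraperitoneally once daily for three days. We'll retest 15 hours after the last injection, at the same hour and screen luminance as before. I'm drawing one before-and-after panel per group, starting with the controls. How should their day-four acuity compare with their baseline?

I'd draw the controls flat, with day-four acuity essentially equal to baseline. If these are C57BL/6 or similar pigmented mice, put both means at roughly 0.4 cycles per degree.

My reasoning is that head tracking is a reflex, so there's little to learn between sessions, and an adult's threshold shouldn't drift over four days. You've acclimatised the animals and matched the hour and luminance, which takes care of the likeliest sources of a shift.

The one thing I pause over is whether three injections of DMSO and Tween could do something by themselves. A 25 g mouse gets 150 µl, containing 7.5 µl of each, which is roughly 0.3 g/kg of either per day. To lower the threshold, that would have to injure the retina or leave the mouse sluggish the next morning. But this is an ordinary vehicle dose, well below the grams per kilogram at which DMSO noticeably depresses activity, and any brief discomfort has 15 hours to pass. I wouldn't expect it to register. The drug groups get the same mixture too, so your comparisons with vehicle remain fair.

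For the panel, sketch ten nearly horizontal lines, some rising and some falling by perhaps 0.01 to 0.02 cycles per degree, with a mean change of about zero. Use that same vertical scale for the HU308 and AM630 panels.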